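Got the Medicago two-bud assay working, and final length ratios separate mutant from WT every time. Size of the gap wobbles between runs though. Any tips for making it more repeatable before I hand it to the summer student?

Some wobble is normal, and separation in every run means the assay is working. The likeliest improvements come from tightening the starting material and the scoring stage.

1. Use the same node pair from plants with the same leaf number, and set limits on starting bud size and mismatch, since a head start can decide the winner. Sow about 50% extra so that the student can be choosy.

2. Photograph one run daily, then choose an endpoint when the leading shoot is still elongating. Final ratios can drift if the loser catches up, so a set leader length often travels better between runs than a set day.

3. Fix the stem length above and below the nodes with a cutting guide, and keep the cutting time, solution, top-ups and shelf the same.

4. Aim for about twenty explants per genotype, coded and intermingled. Always compare with wild type from the same run, and include run as a block in the analysis.

5. Write a one-page protocol with photos of acceptable explants, measuring points and rules for excluding wilted or inactive ones.

It's also worth plotting your existing runs by genotype. If one accounts for most of the movement, check its staging first. Then have the student do their first run alongside you, splitting one batch of plants, so that any handling differences show up straight away.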